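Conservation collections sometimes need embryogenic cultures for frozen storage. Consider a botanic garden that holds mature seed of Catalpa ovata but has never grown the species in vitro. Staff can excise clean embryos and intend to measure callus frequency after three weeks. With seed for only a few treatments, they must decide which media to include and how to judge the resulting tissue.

A close relative offers a guide. Mature Catalpa bungei embryos tend to form brown, short-lived callus on conventional 2,4-D media low in cytokinin. On MS with 1.5–2.0 mg/L benzyladenine and 0.2 mg/L naphthaleneacetic acid, more than half may form green callus. The compact green pieces can become embryogenic after passing through DKW and back to MS, with cytokinin kept high.

Include that sequence and tally each color separately, since totals can favor doomed tissue. Its value in C. ovata is uncertain, and 2,4-D suits many species, so run both and judge by eventual embryo formation.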